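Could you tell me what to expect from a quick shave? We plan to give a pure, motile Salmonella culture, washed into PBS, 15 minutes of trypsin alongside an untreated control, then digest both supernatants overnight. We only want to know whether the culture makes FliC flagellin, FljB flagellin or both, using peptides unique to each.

Most people would worry about lysis, but in a pure culture even leaked flagellin is flagellin that your cells made.

Your design does resemble a risky one, in which a treated sample is compared with a control assumed to share its background. Treatment can change what is released or recovered. In shaving, the soluble exported protein FlgM can appear only with trypsin, for unknown reasons, and be mistaken for a surface protein.

That may well happen in your tubes, but it misleads only when detection is used to assign location. You are asking about identity, and a peptide unique to FljB shows that FljB was made, however it reached the supernatant.

Expect flagellin peptides in the shaved sample, probably with FlgM beside them. Run the experiment as planned, set aside the peptides that the two flagellins share, and report each flagellin whose unique peptides you find.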